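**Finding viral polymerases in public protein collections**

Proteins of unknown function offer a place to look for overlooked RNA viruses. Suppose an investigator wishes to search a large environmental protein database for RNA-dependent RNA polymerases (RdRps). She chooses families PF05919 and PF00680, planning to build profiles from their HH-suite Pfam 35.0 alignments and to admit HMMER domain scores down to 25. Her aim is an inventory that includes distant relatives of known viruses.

Although both families bear viral names, the majority of proteins recovered under these conditions are more similar to reverse transcriptases (RTs). An inventory based on the names can be inflated approximately tenfold. The RT-like sequences present in both alignments are the suspected cause.

The essential step is to classify each hit by comparison. Compute a tree for each alignment, and divide its sequences into an RdRp group, recognized by named RdRps, and an RT group, recognized by maturases and group II intron proteins. Turn each group into a profile, score all hits against both, and reject those that fail to score higher against RdRp. This is a working practice whose cost in missed viruses, and merit relative to stricter cutoffs, have yet to be measured.

The excess is documented for the alignments and cutoff described here. With other releases or Pfam's own profiles, first test independently verified RdRps, diverse RTs and unrelated proteins. For the present search, apply the comparison, eliminate strong BLAST matches to RT and RT-like PalmScan cores, and list what remains as candidates.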